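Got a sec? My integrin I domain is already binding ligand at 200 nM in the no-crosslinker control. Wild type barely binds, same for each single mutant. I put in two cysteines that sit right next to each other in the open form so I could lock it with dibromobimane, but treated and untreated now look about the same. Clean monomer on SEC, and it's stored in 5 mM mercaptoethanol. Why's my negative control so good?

Your two cysteines have probably formed a disulfide and locked the domain open by themselves. Engineered disulfides are an established way to make high-affinity I domains, and this would explain why you need both mutations and why dibromobimane adds nothing. Mercaptoethanol at 5 mM doesn't rule it out, since it oxidizes during storage and competes poorly with a well-placed intramolecular bond. The protein would still be a monomer on SEC.

The quickest test is to treat aliquots with 0, 10, 25, 50, 100 and 150 mM fresh DTT at pH 8 for 30 to 60 minutes at room temperature. The low end may be enough, but a very close pair may stay locked in 10 mM. Measure binding with your usual magnesium and the DTT still present, since the bond can reform once it's removed. Run wild type and a confirmed crosslinked sample alongside. The bimane bridge resists DTT, so binding lost only from the untreated mutant points to a disulfide, while loss from both suggests DTT is harming the ligand or assay.

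If your ligand can't tolerate DTT, desalt the reduced protein thoroughly into pH 7 buffer, immediately cap with 5 mM N-ethylmaleimide, and desalt again. Take wild type, the single mutants and an unreduced sample through the same steps, because the caps could shift the conformation themselves. Intact mass can confirm reduction, as the free pair gains 250 Da with N-ethylmaleimide and the disulfide gains nothing.

If the thiols prove to be free and binding stays tight, the two substitutions probably favor the open form together. The double serine or alanine mutant would test that, and the fix is to choose another pair.

For the crosslinking, reduce fully (try 100 mM DTT), desalt thoroughly into degassed, reductant-free buffer at pH 7.5, and immediately add 1.5 to 2 equivalents of dibromobimane to about 10 µM protein for an hour in the dark. Mercaptoethanol consumes the reagent, so if it was present last time, your treated sample may never have been crosslinked. Confirm the bridge by mass. For your negative control, use a single mutant, or keep both treated and untreated protein in the lowest DTT concentration that fully opens the disulfide.

If all you need is a locked-open domain, you may already have it. Let the disulfide form completely and skip the dibromobimane.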